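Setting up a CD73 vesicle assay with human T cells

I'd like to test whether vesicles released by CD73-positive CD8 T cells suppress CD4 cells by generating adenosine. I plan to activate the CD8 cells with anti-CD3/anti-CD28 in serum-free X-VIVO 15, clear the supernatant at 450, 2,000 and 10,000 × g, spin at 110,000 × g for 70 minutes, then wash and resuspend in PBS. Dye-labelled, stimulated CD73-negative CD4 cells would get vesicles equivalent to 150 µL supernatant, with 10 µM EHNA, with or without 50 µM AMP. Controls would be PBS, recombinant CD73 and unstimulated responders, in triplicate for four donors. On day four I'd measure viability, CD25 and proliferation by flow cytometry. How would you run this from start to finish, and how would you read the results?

Vesicles from 150 µL of supernatant sound like very little, but CD73 is catalytic. A 200 µL well holds 10 nmol AMP, and roughly a nanogram of enzyme could convert much of that within a day or two. With EHNA preserving the adenosine, the dose is reasonable.

Sort CD73-positive CD8 cells, activate for three to four days, and run your spins at 4 °C. Resuspend the washed pellet in a recorded volume. Plate labelled responders in serum-free medium with anti-CD3/anti-CD28, keeping EHNA and PBS constant, and test vesicles, PBS and recombinant CD73 each with and without AMP. On day four, gate live CD4 singlets and measure CD25 and dye dilution against unstimulated cells. Average triplicates and compare within donors, so n is four.

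I would expect vesicles plus AMP to lower proliferation and CD25, as recombinant CD73 plus AMP should, while either alone does little. With viability preserved, that supports suppression through adenosine generation, and reversal by a CD73 inhibitor would confirm the enzyme responsible. Equal suppression without AMP would suggest another mechanism.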